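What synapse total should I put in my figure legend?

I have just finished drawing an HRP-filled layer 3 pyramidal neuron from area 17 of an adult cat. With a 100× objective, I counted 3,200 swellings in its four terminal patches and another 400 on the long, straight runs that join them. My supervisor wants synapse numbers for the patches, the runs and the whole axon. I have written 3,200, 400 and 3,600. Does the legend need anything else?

HRP darkens any bulge in the axon, including those that house mitochondria but no vesicles. Such nonsynaptic bulges make up nearly half the swellings on straight runs in these cells, whereas patch boutons are almost all synaptic.

So keep 3,200 for the patches, but multiply your 400 by 0.55. That gives about 220 synapses on the runs and 3,420 altogether. The total barely moves, but your figure for the runs nearly halves. Because the multiplier is only loosely established, quote 160 to 280 for the runs, using 0.4 and 0.7. Serial electron microscopy could test it in your tissue.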